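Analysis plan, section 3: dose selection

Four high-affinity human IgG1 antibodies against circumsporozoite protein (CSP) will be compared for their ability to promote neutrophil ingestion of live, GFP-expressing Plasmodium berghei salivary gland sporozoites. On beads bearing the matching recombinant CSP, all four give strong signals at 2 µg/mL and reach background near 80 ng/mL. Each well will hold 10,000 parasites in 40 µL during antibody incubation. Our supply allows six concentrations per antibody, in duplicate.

The series will be centered on low ng/mL doses: 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL. Five of these lie below the bead floor by design. Potent antibodies can opsonize live sporozoites at a hundredth or less of a clearly active bead dose, so microgram doses could make all four look alike while also killing parasites.

The live midpoint is unknown, and the range is provisional. We will move it down if every dose gives similarly high uptake over antibody-free controls, or up, checking viability, if uptake is still climbing. Later runs will use closer spacing around the midpoint.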